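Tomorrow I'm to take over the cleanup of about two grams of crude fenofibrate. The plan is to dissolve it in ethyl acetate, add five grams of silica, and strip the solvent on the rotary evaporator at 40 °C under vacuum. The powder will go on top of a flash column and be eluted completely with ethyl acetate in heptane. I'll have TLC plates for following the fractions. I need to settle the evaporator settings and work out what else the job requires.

Fenofibrate, silica and a rotary evaporator make a familiar combination. When this drug is loaded into mesoporous Syloid as a formulation, cool evaporation under vacuum gives a powder that releases more slowly into aqueous medium than one made by boiling at atmospheric pressure. That matters when the powder is the product and its dissolution rate is what I'm after.

My powder is going onto a column, though. The silica only has to hold the crude material until the eluent reaches it. Fenofibrate dissolves readily in that organic mixture, and I'll keep eluting until it has all come off. How quickly the powder would give up drug to water has no bearing on the purity or the yield.

What I do need is a dry, free-flowing solid, since leftover ethyl acetate would spoil the separation. I'll fit a bump trap, set the bath to 40 °C, and lower the pressure gradually so the silica stays in the flask. Then I'll spread the powder in an even layer and run the column as planned.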